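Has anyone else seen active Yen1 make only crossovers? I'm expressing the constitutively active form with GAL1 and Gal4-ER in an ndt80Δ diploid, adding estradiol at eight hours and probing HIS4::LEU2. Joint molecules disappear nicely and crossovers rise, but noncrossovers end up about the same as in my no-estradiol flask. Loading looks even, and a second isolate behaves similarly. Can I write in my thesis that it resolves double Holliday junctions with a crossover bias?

Not yet, because an unbiased nuclease can give exactly that pattern. Your arrested cells are still making double-strand breaks. In the control, many of those become noncrossovers. In the induced flask, Yen1 probably cuts their intermediates first, so the noncrossovers it makes replace ones you would have got anyway. Equal totals don't mean it made none. That mechanism is an inference, but you can test the effect by ending breakage before you induce.

Rebuild the strain with REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, so that rapamycin pulls Rec104 out of the nucleus and prevents new breaks. Don't try lowering the background by removing Sgs1 throughout meiosis, as you would compromise normal junction formation.

Sporulate until Zip1 staining shows full synapsis in 80–85% of cells, around seven hours. Give half the culture 1 µg/mL rapamycin and half vehicle. Now wait about an hour, using a pilot blot to confirm that breaks get near background. Sample both halves, split each for 4 µM β-estradiol or vehicle, and take time points out to twelve hours.

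Score junctions on psoralen-crosslinked, XhoI-cut DNA, and check on two-dimensional gels that they are mostly interhomolog double junctions. Score products as percent of lane signal on XhoI/NgoMIV blots.

Everything depends on the flask with rapamycin alone. Junctions, crossovers and noncrossovers should all go flat there, while noncrossovers continue upward with neither drug. If there is still drift after rapamycin, check your depletion and add estradiol later.

Once that holds, use just the rapamycin-plus-estradiol flask and calculate (final crossovers − crossovers at induction) / (final noncrossovers − noncrossovers at induction). Expect roughly one for active Yen1. Cdc5 induction in mus81Δ makes a good crossover-biased positive control.

In the thesis, claim only strong bias or its absence at this hotspot. You are measuring what Yen1 does to stored junctions, which doesn't establish its contribution to normal meiosis.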